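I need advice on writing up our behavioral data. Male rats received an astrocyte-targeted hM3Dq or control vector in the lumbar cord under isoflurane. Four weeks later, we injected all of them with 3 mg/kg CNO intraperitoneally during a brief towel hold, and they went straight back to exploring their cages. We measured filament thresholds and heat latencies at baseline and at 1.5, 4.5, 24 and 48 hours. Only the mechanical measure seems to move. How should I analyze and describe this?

You can analyze this in the ordinary way. Dosing conditions become a concern when a rat is anesthetized during the first minutes of astrocyte activation, because the lack of touch and movement input appears to prevent later hypersensitivity. Your rats were exploring immediately after CNO, and their isoflurane exposure was a month earlier. No additional dosing arm is needed.

For each measure, subtract every rat's baseline from its later values. At each time, calculate the mean change in the hM3Dq group minus the mean change in controls, with a confidence interval. Fit a mixed model with vector, time and their interaction as fixed effects and rat as a random effect, and correct the individual time comparisons for multiplicity. Confirm astrocytic expression histologically.

If the analysis supports your impression, report mechanical hypersensitivity with no detectable change in heat sensitivity. That pattern is expected for this manipulation, usually with recovery by about two days. Show the interval for heat latency so that readers can judge how large an effect you could have missed.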